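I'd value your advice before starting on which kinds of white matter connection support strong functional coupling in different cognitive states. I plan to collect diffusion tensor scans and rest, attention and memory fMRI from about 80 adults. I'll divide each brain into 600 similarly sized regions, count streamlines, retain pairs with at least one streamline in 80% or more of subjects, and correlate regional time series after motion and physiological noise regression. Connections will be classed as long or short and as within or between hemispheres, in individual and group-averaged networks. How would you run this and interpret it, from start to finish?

I first ask what each measurement responds to. Streamline counts reflect how easily a path can be traced through water diffusion, so they favour short, straight bundles. Functional correlations reflect shared blood oxygenation changes, including those from common input and residual motion.

Could the 80% rule create the answer? It requires detection in about 64 of 80 people, so it removes sporadic false tracts along with some real, difficult ones, especially long callosal connections. But moving it to 70% or 90% changes the marginal connections while preserving the reproducible core, and the same mask applies to every state. Those marginal connections would have to be numerous and behave oppositely to reverse a state contrast. I expect the counts to shift and the main pattern to hold.

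Proximity could also mimic structural support, since neighbouring regions have both more streamlines and higher correlations. If anatomy added nothing, connected pairs would look like unconnected pairs at the same distance. If state made no difference, the connection classes would keep the same relative coupling across scans. Both comparisons are available in these data.

I would therefore go ahead. I'd counterbalance the tasks, use equal amounts of low-motion data per state, register the same 600 regions to both scan types and regress out task-evoked responses. I'd fix the length boundary beforehand, apply the 80% mask, and compare coupling and its relation to streamline count across the four classes within each person. Group averages would summarize the pattern, with a distance-matched baseline and a quick rerun at 70% and 90%. I expect short and homotopic connections to couple strongly throughout, with smaller task-related shifts among classes. I would read those shifts as state-dependent associations between coupling and reliably traceable pathways, without treating an untraced connection as absent.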